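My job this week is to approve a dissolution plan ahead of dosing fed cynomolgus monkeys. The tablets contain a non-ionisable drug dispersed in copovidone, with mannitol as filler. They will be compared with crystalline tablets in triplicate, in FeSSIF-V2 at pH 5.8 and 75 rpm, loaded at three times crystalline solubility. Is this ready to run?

People usually worry that too little drug is loaded to reveal supersaturation, but three times solubility leaves room for it.

I do see two different products being judged at one pH, when the fed monkey intestine reportedly ranges from about 5 to 6. That can mislead if one product's working range ends inside that interval. HPMCAS-HF is the example: its acidic groups must ionise for it to dissolve, so good release at 5.8 can hide poor release at 5.0–5.5. The drug probably crystallizes while it waits, and exposure may be lower and much later.

That requires something in the tablet whose dissolution turns on pH. Copovidone is neutral and dissolves throughout this interval, and neither the drug nor the mannitol ionises there. There is no polymer threshold for the test to miss. I'll approve the plan as written, with triplicates of both tablets at pH 5.8.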